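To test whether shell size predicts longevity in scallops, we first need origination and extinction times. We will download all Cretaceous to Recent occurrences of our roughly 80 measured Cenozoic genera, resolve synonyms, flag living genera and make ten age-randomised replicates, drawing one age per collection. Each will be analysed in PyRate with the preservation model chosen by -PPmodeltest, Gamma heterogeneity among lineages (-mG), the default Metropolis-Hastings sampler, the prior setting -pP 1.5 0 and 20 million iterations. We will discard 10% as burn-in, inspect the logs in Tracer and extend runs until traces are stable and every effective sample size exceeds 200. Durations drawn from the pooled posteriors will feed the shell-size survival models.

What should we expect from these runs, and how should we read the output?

For well-sampled genera, expect origination and extinction times very close to the oldest and youngest occurrences. PyRate adds most where fossils are sparse and their dating is tight relative to the gaps between them, as in many mammal records. Scallops often present the reverse, with abundant calcitic shells dated only to a stage. High preservation rates leave little room for unseen range, and when many collections are randomised within a stage, the extreme draws land near its boundaries in every replicate. Narrow intervals clustered there may therefore reflect the timescale more than biology. Rare genera should have wider intervals that depend more on the priors.

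The settings give little cause for concern. Drawing one age per collection keeps associated fossils together, -mG accommodates differences between robust and fragile shells, and -pP 1.5 0 lets the data inform the preservation prior. Mixing may be slow, but eighty genera should be manageable under your extension rule. Judge convergence within replicates, since different age draws can legitimately give different answers.

The larger risk is that the model takes every identification as true. Pecten and Chlamys have served as catch-all names, and resolving synonyms will not fix an old record of "Pecten sp." One such Cretaceous occurrence could add tens of millions of years while the traces look perfect. I think some inflation is likely, though I cannot tell whether it will track shell size. Your selection also excludes every genus that died before the Cenozoic, so low Cretaceous extinction rates would be an artefact.

Run the analysis as specified, first checking the species identifications behind isolated oldest and youngest records. Read the pooled durations as modestly extended stratigraphic ranges whose intervals omit taxonomic error. In the survival models, living genera should be right-censored, and those originating earlier should enter at the age they had reached by 66 Ma.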